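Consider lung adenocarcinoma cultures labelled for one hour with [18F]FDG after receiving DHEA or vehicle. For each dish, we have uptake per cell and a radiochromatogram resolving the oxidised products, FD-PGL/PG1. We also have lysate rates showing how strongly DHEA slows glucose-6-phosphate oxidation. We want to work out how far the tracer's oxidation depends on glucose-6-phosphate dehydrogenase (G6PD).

Begin with what the detector records. The product's fraction is f = its peak area / all peak areas, so its amount is approximately P = f × U, where U is uptake per cell.

That amount accumulates as formation minus removal. In a simple model, dP/dt = (g + h)S − rP. Here S is FDG-6-phosphate, r describes removal, and g and h describe oxidation by G6PD and hexose-6-phosphate dehydrogenase (H6PD).

The lysate rate on glucose-6-phosphate appears nowhere in this equation. A drug may affect g differently, and may also alter S or r, so even the sign of its effect is undetermined. Indeed, DHEA and G6PDi-1 can increase both U and f, while G6PD knockdown decreases the product and H6PD knockdown scarcely does.

Two requirements follow. To probe drug action on oxidation, assay lysates on FDG-6-phosphate with and without inhibitor. To distinguish g from h, knock down each enzyme separately, confirm by immunoblot at about 72 hours, and label the intact cells. A fall in product supports dependence on that enzyme.

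The pattern has limited, conflicting support, so test it in your cultures.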